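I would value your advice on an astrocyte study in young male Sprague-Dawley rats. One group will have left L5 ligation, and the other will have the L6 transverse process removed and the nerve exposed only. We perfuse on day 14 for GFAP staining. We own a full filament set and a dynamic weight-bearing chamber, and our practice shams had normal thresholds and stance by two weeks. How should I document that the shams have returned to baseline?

Measure how intensely they react to forces well above threshold, and compare them with unoperated rats. Up-down testing records only withdrawal near threshold, so a sham can pass it, bear weight normally and still be hyperalgesic in the left paw.

1. Add age-matched naive rats. Test both hind paws in all groups before surgery and on day 14.
2. Apply ascending plantar filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Note forces that passively lift the paw.
3. Score 0 for no response, 1 for slight contraction without movement, 2 for withdrawal, 3 for moving the body away and 4 for licking or biting. Average by filament.
4. Linearly interpolate the force where the mean reaches 1.2. This is the threshold, and a fall indicates allodynia.
5. For each paw and session, calculate the area under max(mean score − 1.2, 0) against force, from that paw's preoperative threshold to the strongest filament. Keep the limits and force scale fixed, so previously innocuous forces stay excluded.
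6. Subtract preoperative area from day-14 area and set negatives to zero. Inspect signed differences too, because flooring raises even naive means.
7. Compare left paws across the three groups with Kruskal-Wallis and Dunn's tests. Ligated rats should score high, and right paws should show no excess. Report threshold and weight bearing separately.

Declare recovery only if the sham-naive confidence interval excludes a meaningful excess, judged from naive test-retest variability. Small cohorts can miss the effect. If shams remain hyperalgesic, call them surgical controls or consider a four-week endpoint. Collect naive cords either way, since surgery might narrow your GFAP contrast, although that is unproven.

The evidence is limited and mixed across labs, and sex, strain and technique may matter, so let your own comparison decide. Scars will compromise blinding, and this test does not capture spontaneous or wound pain.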